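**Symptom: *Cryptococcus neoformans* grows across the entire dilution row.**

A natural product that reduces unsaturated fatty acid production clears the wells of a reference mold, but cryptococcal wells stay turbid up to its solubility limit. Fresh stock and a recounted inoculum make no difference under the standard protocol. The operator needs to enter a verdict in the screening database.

**Possible cause:** Ambient air lacks the host's high CO2, which can sensitize this yeast to compounds affecting membrane lipids. Fresh reagents cannot reveal that.

**Action:** Split one inoculum between duplicate plates of RPMI-MOPS without serum or Tween 80. Apply breathable seals and hold both at 35°C for three days, one under 5% CO2 and one under air. Check that untreated wells grow adequately in both.

**Verdict:** Log each minimum inhibitory concentration with its atmosphere. A repeatable drop of fourfold or more indicates that air understated the activity. Enter "inactive" only when neither condition shows inhibition.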